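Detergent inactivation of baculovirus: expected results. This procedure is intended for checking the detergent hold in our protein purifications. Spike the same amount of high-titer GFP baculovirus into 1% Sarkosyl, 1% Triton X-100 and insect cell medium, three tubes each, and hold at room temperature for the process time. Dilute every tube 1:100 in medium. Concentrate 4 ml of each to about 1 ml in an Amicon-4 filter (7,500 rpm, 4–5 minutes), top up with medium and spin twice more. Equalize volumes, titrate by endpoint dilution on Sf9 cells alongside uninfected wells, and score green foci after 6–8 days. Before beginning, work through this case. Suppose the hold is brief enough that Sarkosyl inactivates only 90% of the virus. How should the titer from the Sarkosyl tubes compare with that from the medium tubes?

The step to consider is the buffer exchange. Baculovirus is a large enveloped particle, and some may adsorb to the membrane or lose infectivity over three spins. Such loss would look like inactivation if the detergent samples were compared with untouched stock. Here, however, the medium tubes undergo the same dilution, filtration and volume adjustment, so the loss cancels in the ratio. If half the virus is recovered, for example, the medium tubes retain 50% of the input and the Sarkosyl tubes 5%, still a tenfold difference.

To distort the comparison, recovery would have to differ severalfold between the two. That is unlikely, because every sample is 99% medium by the time it meets the filter. Sarkosyl is then at 0.01%, well below its critical micelle concentration, and three roughly fourfold exchanges lower it to around 0.0002%, before further dilution in the titration. A high-titer spike also leaves ample virus to count despite the handling.

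The Sarkosyl tubes should therefore give about one tenth of the titer of the medium tubes, a reduction of 1 log10. If the medium tubes read 10^6 TCID50/ml, expect about 10^5 TCID50/ml, with individual titrations scattering by roughly 0.3 log. In a tenfold series, green foci will run out about one dilution earlier, while the less dilute wells remain clearly positive and the uninfected wells stay dark. Record this as partial inactivation by the hold.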